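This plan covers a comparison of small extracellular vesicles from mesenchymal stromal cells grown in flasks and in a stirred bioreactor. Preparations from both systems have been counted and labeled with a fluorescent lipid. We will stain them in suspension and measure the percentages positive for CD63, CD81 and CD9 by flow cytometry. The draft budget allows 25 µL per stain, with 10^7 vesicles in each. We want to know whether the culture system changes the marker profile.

The usual approach is to titrate each antibody in the budgeted volume and accept the plateau, but a plateau can hide incomplete labeling. At equal antibody concentration and vesicle number, CD63 positivity can be around four times lower in 25 µL than in 100 µL, with CD81 and CD9 unchanged. Doubling the concentration may not close the gap. We will therefore settle volume and input for each marker before comparing cultures.

1. Starting conditions for 10^7 vesicles will be 10 µg/mL in 100 µL for CD63 (1,000 ng), 5 µg/mL in 25 µL for CD81 (125 ng), and 2.5 µg/mL in 25 µL for CD9 (62.5 ng). Reactions will mix for 45 minutes at room temperature, protected from light.
2. Using material from each culture system, we will test both volumes across 2.5–20 µg/mL antibody and 2.5 × 10^6 to 10^7 vesicles. Isotypes will define the gates at every concentration.
3. Samples will remain unfixed during staining, because earlier fixation can depress CD63 and inflate CD9. A 300 kDa filter will remove unbound antibody.
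4. Acquisition will trigger on lipid fluorescence, with aborts below 5% and counts proportional to dilution. Positives must be detergent-sensitive and scarce in antibody-only tubes.
5. The deciding rule is to take the cheapest condition at which greater volume, lower input and additional antibody all leave the percentage positive no higher. Intensity will not decide this, as it can miss the change.
6. If CD63 proves too expensive, we will lower input and volume together, provided the result matches the larger reaction.
7. We will compare culture systems under one shared condition per marker, using independent preparations as replicates.

These starting values derive from a single melanoma line and may not transfer. Longer incubations and volumes beyond 100 µL remain unexplored, so we will not claim that all CD63 is labeled.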